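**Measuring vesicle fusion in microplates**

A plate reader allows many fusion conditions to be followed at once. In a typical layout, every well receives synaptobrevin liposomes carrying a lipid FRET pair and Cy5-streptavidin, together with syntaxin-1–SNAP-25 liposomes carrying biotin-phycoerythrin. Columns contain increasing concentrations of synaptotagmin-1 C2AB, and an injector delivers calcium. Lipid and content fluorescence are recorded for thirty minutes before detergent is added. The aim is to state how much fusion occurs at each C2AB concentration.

Most people would first average replicate wells, divide by the detergent signal and label the axis "percent fusion." Yet every well shares one assignment of probes, and with C2AB both signals can be much larger when the synaptobrevin (V) liposomes carry the dyes and Cy5-streptavidin than when their partners (T) do. Extra wells and leakage controls cannot detect this. Dye transfer and repeated fusion of an active subset are plausible but unproven explanations.

Give half the plate to the reverse assignment.

1. Label V1 and T2 with 1.5 mol% each of Marina Blue-PE and NBD-PE, and load them with Cy5-streptavidin. Load T1 and V2 with biotin-phycoerythrin. Use 4 µM content probes and 1:600 protein:lipid.
2. Establish that V1 matches V2, and T1 matches T2, in size, lipid concentration and protein incorporation. Compare spectra of batches sharing probes, with and without detergent.
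3. At each C2AB concentration, place V1 + T1 next to V2 + T2, at 0.25 mM lipid per population. Add 5 µM unlabeled streptavidin to all but the content detergent calibration wells. Repeat with fresh preparations.
4. Where possible, reserve wells for Munc18-1, Munc13-1, NSF and αSNAP together, which should give nearly symmetric signals.
5. Measure E = 1 − F/F₀ at several dye densities in each membrane type, using dilution-corrected donor readings before (F) and after (F₀) detergent. One round of equal-sized fusion from density x gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), roughly 15–20% at this labeling.
6. Titrate the content probes against each other in both directions, since excess phycoerythrin raises the signal in a way that excess Cy5-streptavidin does not.

Plot two concentration curves for each readout. Wherever they separate beyond preparation variability, neither curve nor their average measures the extent of fusion. Where they coincide, calibrated content mixing supports a fusion interpretation. No general correction factor can replace the second half of the plate.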